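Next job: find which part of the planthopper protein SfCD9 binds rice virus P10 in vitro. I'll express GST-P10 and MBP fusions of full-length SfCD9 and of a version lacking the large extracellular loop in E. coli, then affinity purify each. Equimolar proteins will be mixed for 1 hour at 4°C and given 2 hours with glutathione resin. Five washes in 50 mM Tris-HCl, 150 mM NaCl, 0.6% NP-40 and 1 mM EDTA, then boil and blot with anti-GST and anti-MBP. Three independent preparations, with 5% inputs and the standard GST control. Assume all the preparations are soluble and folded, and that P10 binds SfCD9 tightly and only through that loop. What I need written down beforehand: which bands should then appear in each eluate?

The blots report whatever tagged protein remains on glutathione resin after washing. Anti-GST shows that bait was captured, while anti-MBP shows prey retained by any route, whether through P10, the GST tag or the resin itself.

One alternative route is binding through the tags. GST and MBP do not normally associate appreciably, and an interaction would have to survive five detergent washes to matter. Prey binding to GST or resin would appear in the GST control. Binding of MBP to P10 would retain the deletion protein too, because it carries the same tag. The design therefore exposes both possibilities, and neither is expected under the stated assumptions.

The transmembrane segments of SfCD9 could also cause nonspecific sticking, but both constructs contain them, the proteins are assumed soluble and folded, and 0.6% NP-40 should keep that background low. These washes are unlikely to strip a tight complex. If P10 did not bind SfCD9 at all, every eluate would show its bait with no more than trace MBP signal, despite positive inputs.

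The prediction to record is that GST-P10 with full-length MBP-SfCD9 gives two bands, GST-P10 on the anti-GST blot and the full-length fusion on the anti-MBP blot. GST-P10 with the loop deletion gives the GST-P10 band at similar intensity and no anti-MBP band above background. GST alone with either prey gives only the GST band at about 26 kDa. Every 5% input should show its bait and prey, with the full-length MBP fusion at roughly 70 kDa and the deletion roughly 10 kDa smaller, depending on the construct boundaries. That pattern in all three preparations would show that the large extracellular loop is required for binding in vitro.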